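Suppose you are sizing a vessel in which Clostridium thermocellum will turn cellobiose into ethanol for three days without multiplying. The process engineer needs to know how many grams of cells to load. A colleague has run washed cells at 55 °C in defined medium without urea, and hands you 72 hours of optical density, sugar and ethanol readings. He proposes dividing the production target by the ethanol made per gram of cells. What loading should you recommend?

Recommend none yet, because those data could inflate it. Without nitrogen, fermentation stalls after about a day, possibly because glycolytic enzymes need ammonium. Repeat the run with urea, omitting sodium sulfate and cutting cysteine tenfold to 0.01 g/L. Allow about one doubling, then measure from the plateau, confirming that fermentation continues. Base rates and yields on moles of cellobiose consumed minus half the moles of glucose released. Rates decline, especially at 55 °C, so sum ethanol per gram interval by interval. Divide your target by that sum to estimate the loading of sulfur-limited cells.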